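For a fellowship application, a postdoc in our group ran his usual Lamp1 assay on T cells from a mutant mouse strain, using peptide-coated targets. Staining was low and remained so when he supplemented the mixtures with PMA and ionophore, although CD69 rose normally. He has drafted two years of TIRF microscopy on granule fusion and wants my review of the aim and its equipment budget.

As drafted, this aim could spend two years studying fusion in cells that simply cannot hold a target. Bypassing the TCR restores activation without replacing integrin-dependent contact.

Before budgeting, he should measure conjugate frequency and, for each genotype, subtract drug-only Lamp1 from Lamp1 with drugs and targets together. Fewer conjugates and selective loss of that gain would redirect the aim towards integrins. A deficit with drugs alone, against clearly responding controls, would support studying secretion. Published experience is inconsistent, so he should confirm that blocking LFA-1 reduces the gain in his wild-type cells.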